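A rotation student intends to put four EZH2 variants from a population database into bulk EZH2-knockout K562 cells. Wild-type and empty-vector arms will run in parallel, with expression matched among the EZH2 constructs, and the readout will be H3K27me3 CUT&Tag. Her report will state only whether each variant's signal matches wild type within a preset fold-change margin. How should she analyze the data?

Compare each variant directly with the wild-type rescue.

1. When would the choice of negative control matter? It matters for percent-activity scores. These cells retain more H3K27me3 with empty vector than with catalytically dead EZH2, so an empty-vector zero can understate weak variants.

2. Does it matter here? No. She asks only whether variants match wild type, and no zero enters that comparison.

3. What should she do? She should keep her planned arms and judge each variant's normalized replicates against wild type, using her preset margin.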